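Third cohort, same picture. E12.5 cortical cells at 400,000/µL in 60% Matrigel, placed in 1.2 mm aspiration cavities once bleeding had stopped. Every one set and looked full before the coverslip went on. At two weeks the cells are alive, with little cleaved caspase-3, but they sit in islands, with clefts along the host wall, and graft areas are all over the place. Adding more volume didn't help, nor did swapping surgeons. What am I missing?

My best bet is too much Matrigel. Rich mixes can set nicely yet leave uneven grafts with clefts, possibly because cells spread poorly through stiffer gel. More volume won't fix that.

Keep your cell density and try 1 part cold Matrigel to 4 parts medium. That's thin by the usual gelling guidance, but a dense suspension can still set in a small cavity. Allow 10 to 30 minutes before coverslipping. Wick the cavity first, since fluid or clot along the wall can also prevent contact.

Results vary between labs and lots, so compare 1:3, 1:4 and 1:5 against your current mix in a few animals at days zero and fourteen. Gaps that develop later implicate the gel, while immediate clefts suggest poor wall contact or, if absent under the window, processing shrinkage.

If dilution fails, spin at 300 g for five minutes and load the pellet as a paste under a thin Matrigel cap. If paste won't stay put, use intact E12.5 pieces or overnight reaggregates.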